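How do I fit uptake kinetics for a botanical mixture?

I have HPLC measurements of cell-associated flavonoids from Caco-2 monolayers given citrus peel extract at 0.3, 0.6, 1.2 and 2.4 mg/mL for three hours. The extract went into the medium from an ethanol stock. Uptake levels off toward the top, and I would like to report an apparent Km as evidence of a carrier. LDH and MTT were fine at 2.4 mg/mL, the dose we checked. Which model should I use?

Hold off on fitting until you know which points came from intact cells and dissolved extract. Limited solubility can produce a plateau without any carrier. Your lower points could also come from leaky cells, because ethanolic extracts sometimes injure membranes well below a precipitating dose that looks harmless. Short-term MTT may not reveal this.

Expose fresh monolayers for three hours to seven doubling concentrations from 0.0375 to 2.4 mg/mL, all with equal ethanol. Convert LDH to 100 × (extract − vehicle) / (full lysis − vehicle). Going up the series, stop at the first value over 10%. Uptake data at or beyond that dose should stay out of the fit. Check that extract does not lower the LDH reading of a lysate, too.

Next, gently spin cell-free dosing mixtures and calculate the percentage of 370 nm absorbance removed. If it increases with dose, your nominal concentrations are an unreliable x-axis.

How often extracts show this reversal is unknown, and yours may pass. If too few points survive, repeat uptake at lower, soluble doses, measuring LDH in those same wells.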